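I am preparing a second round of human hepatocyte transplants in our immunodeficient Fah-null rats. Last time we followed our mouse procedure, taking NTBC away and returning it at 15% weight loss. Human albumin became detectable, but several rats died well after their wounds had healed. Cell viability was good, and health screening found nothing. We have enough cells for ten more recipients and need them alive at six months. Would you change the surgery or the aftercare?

Change the aftercare first, because late rescue is the likeliest cause. Without NTBC, rats die in around ten days, and their weight may not reveal how damaged the liver is. Tightening the trigger to 10% would still leave you expecting heavy losses.

Keep the next group on 5 mg/L and give 30 mg/kg retrorsine intraperitoneally two weeks ahead to arrest host hepatocyte division. One week ahead, drop to 0.2 mg/L for exactly 7 days, then restore 5 mg/L for 4. Transplant 2.5 million cells by the portal vein and keep that rhythm to the end.

Hand the animal staff a calendar of every change. They may rescue sooner or apply humane endpoints, but must never grant a healthy-looking rat extra days. With nine-day phases, expect to lose about half.

These settings rest on little data, and the benefit of timing by itself is unknown. Before thawing cells, cycle a few spare rats and examine survival, transaminases, and fibrosis. Afterward, follow albumin and confirm by staining three lobes, expecting only partial humanization at six months.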